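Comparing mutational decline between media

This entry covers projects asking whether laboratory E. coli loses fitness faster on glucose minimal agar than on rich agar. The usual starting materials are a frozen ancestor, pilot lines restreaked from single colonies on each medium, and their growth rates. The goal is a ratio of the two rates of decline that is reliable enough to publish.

1. Establish how the pilot colonies were sampled. Habitual center picking tends toward slow, stress-resistant lines, and edge picking toward faster ones. Identical technique need not cancel this bias, because its size across media is unknown. Restart spot-picked lines for the final ratio.
2. Mark plates before inoculation and choose the closest isolated colony at a constant age, so that appearance cannot influence you.
3. Scoop up the complete colony, including its perimeter, and vortex it smooth in 1 mL sterile PBS. This step matters most, because it stops a cell's position from deciding whether it leaves descendants.
4. Plate straight away at a pretested dilution, so that new colonies arise separately.
5. Periodically obtain viable counts per colony, N, on both media. Divide each decline by transfers × log₂N before taking the ratio, since unequal numbers of doublings can mimic unequal rates.
6. Simulate both regimes with and without mutations affecting growth, because larger colonies give fast mutants more opportunity even with mixing. Sequence before attributing any difference to mutation rate.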